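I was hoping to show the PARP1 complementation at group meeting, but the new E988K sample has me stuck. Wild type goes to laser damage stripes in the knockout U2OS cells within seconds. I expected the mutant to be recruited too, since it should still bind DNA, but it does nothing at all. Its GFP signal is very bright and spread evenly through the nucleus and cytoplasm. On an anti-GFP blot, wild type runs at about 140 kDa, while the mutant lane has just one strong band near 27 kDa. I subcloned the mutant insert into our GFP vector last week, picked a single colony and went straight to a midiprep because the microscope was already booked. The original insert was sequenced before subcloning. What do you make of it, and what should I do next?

Your mutant plasmid is almost certainly expressing GFP alone. Free GFP is 27 kDa, is very bright, fills both nucleus and cytoplasm, and ignores damage stripes. Full-length E988K should be nuclear, run with wild type and be recruited, so you haven't tested the mutant yet.

Most likely you picked a colony of empty vector, either uncut or religated. The next possibility, if GFP is at the N terminus, is a frameshift or stop at the junction, which sequencing the original insert wouldn't have caught. A mix-up with the GFP control tube would also look like this. Degradation is unlikely with one clean band and an intact wild type.

1. Digest the midiprep today with the cloning enzymes, alongside wild-type plasmid and empty vector. If the roughly 3 kb insert is missing, you have your answer. If it is there, sequence across the junctions for frame and orientation.
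2. Pick six to eight more colonies from the original plate at the same time, and screen by colony PCR or miniprep digest. If the cloning design itself is out of frame, correct that first, since every colony will share the fault.
3. If none is positive, reclone into freshly cut, dephosphorylated, gel-purified vector, with a vector-only ligation control. Alternatively, introduce E988K into your working wild-type GFP plasmid by site-directed mutagenesis, which also guarantees a matching linker.
4. Get whole-plasmid sequencing on a positive clone and transfect the miniprep while you wait. Nuclear GFP the next day is a good sign, and a 140 kDa band confirms the fusion.
5. Repeat the stripes in cells with modest, matched expression. Image for 15 to 30 minutes, because E988K tends to persist at damage longer than wild type.

With a good colony on the plate, you could be imaging within a week. If group meeting comes sooner, show the wild-type recruitment and say the mutant construct is being remade.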